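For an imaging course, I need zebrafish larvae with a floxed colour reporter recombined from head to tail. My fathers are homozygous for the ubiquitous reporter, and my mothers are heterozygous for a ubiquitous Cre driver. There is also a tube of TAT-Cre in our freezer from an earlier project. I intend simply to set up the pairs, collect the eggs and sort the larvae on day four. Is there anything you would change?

Your driver is on the mother's side, so the eggs arrive already supplied with Cre. Expect full conversion even in offspring that do not inherit the driver. Dose becomes a concern when injected TAT-Cre is the only source of enzyme, because that protein is never renewed and about 1 ng is needed per zygote. Your cross does not depend on an injection, so leave the tube in the freezer and proceed as planned. When sorting, confirm that the new colour is even and the original colour is absent.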